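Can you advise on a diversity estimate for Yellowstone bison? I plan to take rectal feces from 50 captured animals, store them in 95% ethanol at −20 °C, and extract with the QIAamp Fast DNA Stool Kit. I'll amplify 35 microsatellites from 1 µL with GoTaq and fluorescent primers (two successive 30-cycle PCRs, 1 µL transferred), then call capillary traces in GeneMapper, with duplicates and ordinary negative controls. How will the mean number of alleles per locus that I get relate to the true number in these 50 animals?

A shed bison gut cell begins degrading among bacteria and nucleases, but rectal collection spares its DNA any weathering. Prompt mixing with ample ethanol dehydrates it, and freezing largely halts further damage. Repeat lengths remain unchanged, and extraction removes most inhibitors, so short microsatellite targets should generally be recoverable.

The vulnerable moment is the transfer of 1 µL into the first PCR. If few host copies enter, one allele may be left behind, and a second PCR cannot restore it. Such dropout readily lowers observed heterozygosity, but an allele disappears from the overall count only if it is missed in every carrier and both duplicates. Even with an illustrative 20% independent chance of missing it per reaction, a single-copy allele escapes both duplicates only 4% of the time. Common alleles are effectively safe.

During 60 cycles, the molecule also undergoes slippage, creating stutter and occasional false alleles. These matter because one accepted artefact adds to the count. However, stutter has a recognisable pattern, and sporadic false alleles seldom recur in independent duplicates. Appreciable inflation would require accepting unconfirmed peaks across many loci.

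The mean number of alleles per locus should therefore be close to the true value for these 50 animals, probably equal or slightly lower, by roughly a few tenths of an allele at most among loci that amplify well. Duplicates should start from the extract, alleles seen only once should be retested, and failed loci should be excluded from the mean. Heterozygosity from the same data would be more vulnerable to underestimation.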